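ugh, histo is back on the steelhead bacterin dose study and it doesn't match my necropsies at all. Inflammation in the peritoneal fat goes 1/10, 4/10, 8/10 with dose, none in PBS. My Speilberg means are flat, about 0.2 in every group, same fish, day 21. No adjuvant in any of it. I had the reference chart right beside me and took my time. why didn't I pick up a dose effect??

You probably scored correctly. Speilberg grades gross lesions, chiefly the adhesions caused by oil adjuvants, whereas histology detects cellular infiltrates in fat that can look perfectly normal. Without adjuvant, scores near zero at day 21 are expected, so both results can be right. Plain bacterin can also pigment trout fat without adhesions, and your chart only counts pigment at grades 5 and 6, so recheck any photographs.

Report it as dose-related microscopic inflammation with minimal adhesions, noting that pigment wasn't scored separately. Have the slides graded blind against PBS for severity, melanomacrophages and fibrin (martius scarlet blue stain), confirm that sampling sites matched, and run a Cochran-Armitage trend test on incidence.

Next time, make histology of a fixed site, such as the fat beneath the injection site, your main dose endpoint. Alongside Speilberg, score pigment and adhesions separately from 0 to 3 and record abdominal fluid. Add a sample at 8 to 12 weeks, from this study if fish remain, to see whether this is the usual transient response to bacterin or something persistent.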